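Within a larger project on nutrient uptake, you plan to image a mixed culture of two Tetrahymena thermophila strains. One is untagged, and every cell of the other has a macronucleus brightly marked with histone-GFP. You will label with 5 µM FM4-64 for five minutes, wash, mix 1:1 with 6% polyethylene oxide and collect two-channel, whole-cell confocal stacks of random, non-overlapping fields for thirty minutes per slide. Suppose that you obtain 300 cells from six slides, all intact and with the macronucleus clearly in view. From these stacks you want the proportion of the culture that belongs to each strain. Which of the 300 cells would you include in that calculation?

The quantity required is a ratio of cell counts, so each cell needs an equal chance of being sampled and a readable identity. In the culture, identity rests on whether the macronucleus carries histone-GFP. Five minutes in FM4-64 adds a membrane signal that may vary with endocytic activity, but leaves that identity unchanged. Requiring good dye uptake would therefore select on physiology, which might differ between strains.

The wash is the first place where cells are discarded. Some will leave with the supernatant, but both strains are the same species, handled in one tube, and nothing stated suggests that they sediment differently. Mixing with polyethylene oxide then dilutes and slows both together at a final 3%.

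During thirty minutes on the slide, FM4-64 moves into internal compartments. This matters for measuring uptake, but the histone stays in chromatin, so late cells are as classifiable as early ones. A slowly moving cell could enter a second field, although such occasional repeats would not be expected to favour either strain. All 300 cells are intact, giving no indication of selective damage.

At scoring, the concern is whether a tagged cell could pass for an untagged one. Every tagged cell is bright, the stacks span whole cells and every macronucleus is in view, which removes patchy expression and missed focal planes as explanations. Fresh fields limit bleaching. Conversely, red membrane dye and autofluorescent food vacuoles would not resemble a bright green macronucleus. A nucleus without GFP thus identifies the untagged strain reliably.

Include all 300 cells, regardless of FM4-64 signal or imaging time. Divide the number with a green macronucleus by 300 for the tagged proportion, and assign the remainder to the untagged strain. The estimate can be used with confidence, with a 95% sampling margin of about six percentage points near an even split.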